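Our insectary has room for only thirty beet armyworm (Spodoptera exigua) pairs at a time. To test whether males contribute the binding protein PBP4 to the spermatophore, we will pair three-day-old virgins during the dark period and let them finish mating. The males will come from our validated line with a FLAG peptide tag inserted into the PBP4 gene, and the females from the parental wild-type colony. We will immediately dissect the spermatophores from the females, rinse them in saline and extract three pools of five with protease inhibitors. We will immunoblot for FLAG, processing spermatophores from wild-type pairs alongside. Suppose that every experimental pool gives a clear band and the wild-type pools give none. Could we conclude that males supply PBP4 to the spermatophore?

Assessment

Only the males carry the tagged gene, so any genuine FLAG-tagged PBP4 in a spermatophore must have a paternal source. The females may make their own PBP4, but it has no tag. Expression of a transferred gene or transcript in the female is not a realistic explanation either, as immediate dissection leaves very little time for it to yield a clear band.

Anti-FLAG antibodies can recognise unrelated proteins, and spermatophores are rich in protein, so even weak cross-reactivity might be visible. However, the wild-type spermatophores come from the parental background and are processed alongside. They contain essentially the same potential cross-reactants, and their blank lanes would exclude this explanation.

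Carryover from elsewhere on the male is another possibility, since binding proteins of this family are abundant in antennae. Yet the spermatophore forms inside the female's bursa, is dissected from her and is then rinsed. Rinsing will leave a trace of surface material, but stray scales or antennal protein would have to reach an internal structure in appreciable amounts in all three pools, and an immunoblot involves nothing like the amplification of PCR. Residual male seminal fluid would itself be part of what the male transfers with the spermatophore.

The tag could alter the protein's abundance somewhat, but it is a short peptide at the native locus in a validated line, so it is unlikely to create a new route into the ejaculate. The small sample is also adequate. Fifteen tagged matings and a matching set of controls fit the insectary, and three independent positive pools show repeatable transfer. Pooling hides whether every male contributes, but the claim does not depend on that.

Yes, the stated result would support, with high confidence, the conclusion that males supply PBP4 to the spermatophore. The experiment can go ahead as planned.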